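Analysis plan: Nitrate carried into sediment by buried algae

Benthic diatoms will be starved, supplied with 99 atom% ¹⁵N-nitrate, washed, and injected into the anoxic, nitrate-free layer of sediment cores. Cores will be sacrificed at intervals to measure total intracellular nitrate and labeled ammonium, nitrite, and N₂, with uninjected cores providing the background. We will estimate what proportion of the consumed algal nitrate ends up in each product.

The customary calculation assigns the tracer's enrichment to the injected cells, which overlooks nitrate that survived starvation. That residue can dilute the label by about half, creating a deficit easily blamed on the sediment.

We will therefore measure the store's labeled fraction, f, for every batch. At injection, at least three washed aliquots will undergo repeated freezing and thawing. Each extract will supply both ¹⁵N-nitrate and total nitrate, corrected for adhering water, and their ratio will define f.

The primary outcome for each product will be its excess ¹⁵N gain / (f × decline in total intracellular nitrate). Gas label will be counted as excess ²⁹N₂ plus twice excess ³⁰N₂. Confidence intervals will include uncertainty in f.

We will remeasure f in later cores to test its constancy, and check that products rise as stores fall without recovery significantly exceeding 100%. Batches lacking a measured f will be reported as lower bounds with a sensitivity analysis.

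Sediment bacteria may provide real additional sinks, but we will consider these only after summing the corrected yields.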